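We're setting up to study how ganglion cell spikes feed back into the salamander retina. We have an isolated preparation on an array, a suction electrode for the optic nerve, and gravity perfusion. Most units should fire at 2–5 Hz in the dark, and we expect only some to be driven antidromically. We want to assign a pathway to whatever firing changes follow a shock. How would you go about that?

You will be reading a drawn-out response to one abrupt, unnatural event. Its parts share a trigger, which makes it easy to assume that they share a route. Yet some may travel through connections while others reflect a passing change in the cells themselves.

For you, the temptation will be the units that speed up without an antidromic spike, particularly if shocking the bath does nothing. Neither observation establishes a network origin, and calling those units coupled would exaggerate the feedback. In salamander, that early excitation remains when gap junctions are blocked, whereas the later suppression usually goes. Stimulation may be briefly raising intrinsic excitability, though the evidence is indirect.

So work phase by phase. Give 100–200 shocks, 1–1.5 seconds apart, in darkness. Bin spikes with edges at 0, 10, 20, 40, 80, 160, 320 and 640 ms, and compare each bin with the 320 ms before the shock, bootstrapping trials with Bonferroni correction. Repeat on the same cells in 100 µM meclofenamic acid, using loss of suppression to confirm that the blocker acted. Separately, block inhibition with 100 µM picrotoxin and 1 µM strychnine.

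Suppression that yields to both treatments supports a route through coupled inhibitory amacrine cells. For excitation that outlasts meclofenamic acid, report that gap junctions alone are an unlikely explanation, and leave its pathway unassigned.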